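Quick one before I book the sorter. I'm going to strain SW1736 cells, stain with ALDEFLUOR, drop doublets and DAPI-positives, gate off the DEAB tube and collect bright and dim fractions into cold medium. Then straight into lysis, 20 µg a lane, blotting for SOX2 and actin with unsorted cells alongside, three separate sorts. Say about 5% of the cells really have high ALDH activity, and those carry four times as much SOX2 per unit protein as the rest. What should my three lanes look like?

I'll start with whether bright really means ALDH-high. Autofluorescence and nonspecific dye retention would also appear in the DEAB tube, so that gate already accounts for them, and dropping doublets and dead cells removes the main offenders. Impostors would have to dominate the fraction to hide a fourfold difference. Even at 80% purity, I'd get 0.8 × 4 + 0.2 × 1, or 3.4 times the dim signal, so this doesn't worry me.

Next I wonder whether the small fraction will supply 20 µg of cell protein. At roughly 100–200 pg per cell, I need 100,000–200,000 bright cells, meaning two to four million through the sorter before losses. Starting with about twice that is quite feasible. If the collection medium contains serum, the usual cold PBS rinse when pelleting will keep it out of the protein assay, and actin would expose any underloading. Prompt lysis leaves the cells little chance to change state.

Taking dim cells as 1, the unsorted mixture contains 0.95 × 1 + 0.05 × 4, or 1.15, assuming similar protein content per cell.

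So I expect SOX2 at about 4 : 1 : 1.15 for bright, dim and unsorted, with even actin. On an unsaturated exposure, the bright band should be about 3.5 times the unsorted one, or slightly less with imperfect purity. Dim and unsorted should look almost identical, because the bright cells hold only about 17% of the total SOX2 and removing them changes little.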